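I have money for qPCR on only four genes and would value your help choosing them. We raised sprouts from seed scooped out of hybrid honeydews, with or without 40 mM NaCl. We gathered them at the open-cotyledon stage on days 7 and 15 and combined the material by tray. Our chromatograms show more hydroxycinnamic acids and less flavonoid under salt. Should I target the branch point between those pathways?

First establish that salt shifts this balance within comparable sprouts. Slow melon sprouts can hold several times the hydroxycinnamic acids of fast ones, and less flavonoid, so salt could produce your pattern just by delaying development. Support for this is slim, so test your lot.

Regrow it, keeping each tray's two harvests apart for both chemistry and RNA. Fit salt, harvest and their interaction, with a random tray effect. Choose genes for compounds that respond within a harvest, and measure expression in that harvest, since the other may respond differently.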